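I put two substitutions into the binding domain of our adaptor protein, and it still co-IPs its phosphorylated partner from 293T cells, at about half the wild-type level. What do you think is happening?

Most likely you have weakened the interaction, and overexpression in 293T cells is hiding how much. At high concentrations, even a large loss of affinity can leave half the co-IP signal.

1. The pocket may retain some binding. Transfect five- to tenfold less DNA, aiming for endogenous levels, and compare washes at 150 and 300 mM NaCl. If the gap widens, residual weak binding is plausible.

2. A second contact may hold the partner, either directly or through another protein. Test the isolated domain and an adaptor lacking it.

3. If your adaptor dimerises, the mutant may pair with endogenous wild type. Repeat after knockout or UTR-directed knockdown.

4. Some signal may be background, or the wild-type band may be saturated. Include an unrelated tagged bait, load a dilution series and normalise to recovered bait.

The quickest discriminator is to treat lysates with lambda phosphatase for 30 minutes at 30°C before the IP, alongside samples containing phosphatase inhibitors. If wild type falls to the mutant level and the mutant is unchanged, your substitutions worked and the remainder is phosphorylation-independent. If both fall, suspect residual pocket binding, dimerisation or another phosphorylation-dependent contact. A partner with its phosphosite mutated makes a good cross-check.

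If it remains ambiguous, measure phosphopeptide binding with the purified domains by fluorescence polarisation before adding more mutations.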